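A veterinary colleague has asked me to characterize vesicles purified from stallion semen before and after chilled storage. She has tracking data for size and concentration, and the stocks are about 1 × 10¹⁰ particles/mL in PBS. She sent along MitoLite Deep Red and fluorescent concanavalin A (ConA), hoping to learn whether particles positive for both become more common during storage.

What could give her a falsely low answer? Putting the two reagents in together could. Separate binding targets are no protection here, and MitoLite counts can all but vanish, taking any storage difference with them.

So I will start with 10 µL of vesicles plus 1 µL of MitoLite working solution, covered on the bench. After a provisional hour, I will add 1 µL of ConA working solution, skipping any wash. At two hours I will bring the volume to 1 mL with PBS and measure.

I also need matched tubes containing each dye alone, for both fresh and stored material. In each channel, the fluorescent-to-scatter ratio with both dyes, divided by that ratio with one, tells me how much detection survived. Even with the delay, I might lose up to about a third of the MitoLite positives. I cannot assume that figure transfers to semen, since few vesicle sources have been examined. Losses larger than my replicate spread will send me back to try a longer wait or less lectin before I touch her storage series.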